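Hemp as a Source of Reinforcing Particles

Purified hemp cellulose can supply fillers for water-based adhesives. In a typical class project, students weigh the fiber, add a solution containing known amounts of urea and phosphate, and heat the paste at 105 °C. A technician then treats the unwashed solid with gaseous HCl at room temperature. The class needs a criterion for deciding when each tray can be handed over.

The customary test, a dry and white solid, also passes undercured material, which HCl gas blackens almost immediately and beyond recovery. Readiness must instead be judged by weighing. Continue ventilated heating until losses from urea and its labile products have practically ended, generally after two to three days. The fraction of initial dry solids remaining should level off just above one minus the starting mass fraction of urea. Because this timing is unverified for hemp, the technician should expose a small portion first and return the tray for longer heating if that portion turns black.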